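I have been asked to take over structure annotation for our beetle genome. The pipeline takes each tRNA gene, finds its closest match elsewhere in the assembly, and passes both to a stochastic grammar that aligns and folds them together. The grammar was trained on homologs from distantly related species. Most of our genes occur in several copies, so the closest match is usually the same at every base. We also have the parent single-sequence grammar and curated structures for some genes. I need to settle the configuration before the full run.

I should send every gene whose only partner is an exact copy to the single-sequence grammar. A pairwise model trained on diverged homologs can learn to take conservation as a sign of pairing. Between duplicates even the loops are conserved, so it is liable to add false pairs. I would expect to recover no more true pairs and to lose perhaps five to ten points of positive predictive value (PPV).

Better still, I can replace the closest-match rule with a search for homologs at about 55–80% identity, where a second sequence really helps.

The evidence for this bias is narrow, and the explanation is an inference, so I will check our model on the curated genes. With both grammars trained on the same structures, I will fold each gene alone, with its duplicate and with a diverged homolog, scoring only that gene. I need both sensitivity (correct/reference pairs) and PPV (correct/predicted pairs). If duplicates leave sensitivity flat but raise sensitivity/PPV, the number of predicted pairs per reference pair, our pipeline is overcalling.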